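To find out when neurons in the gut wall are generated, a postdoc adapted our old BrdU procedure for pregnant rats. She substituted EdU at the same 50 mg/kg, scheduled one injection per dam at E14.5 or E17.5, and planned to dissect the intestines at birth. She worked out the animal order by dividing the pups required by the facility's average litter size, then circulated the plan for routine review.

The substitution needs a dose change. Dose for dose, EdU is harsher than BrdU, and a single exposure over about 25 mg/kg can mean fewer newborn rats. The facility average could therefore overstate her yield, including in the E17.5 group.

I recommend 25 mg/kg. From there down to 10 mg/kg, litters are largely spared and brain neurons remain plainly labeled. The evidence is limited and may not transfer exactly to gut staining, so she should inspect tissue and compare birth counts with facility records in a small first batch. Dim signal calls for better permeabilization and fresh click reagents before any increase in EdU.

Simple division also leaves no allowance for chance. For each day, she should increase the number of pregnant dams, n, until n × m − 1.645 × s × √n meets her pup target, which gives around 95% assurance. The treated mean, m, can start near the facility average at the reduced dose, and s is the standard deviation of litter size. Full litters will not, however, prove that the labeled neurons are unharmed.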